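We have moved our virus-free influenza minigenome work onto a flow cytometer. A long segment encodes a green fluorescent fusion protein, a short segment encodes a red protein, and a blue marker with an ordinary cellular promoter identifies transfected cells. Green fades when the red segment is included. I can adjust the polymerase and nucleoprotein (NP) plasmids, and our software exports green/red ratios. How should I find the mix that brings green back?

Export the separate intensities too, because the ratio cannot tell you whether green is brighter. More polymerase at unchanged NP can weaken both reporters, particularly the long one, while their normalised balance improves. Your leading candidate should be a proportional increase in polymerase and NP, whichever currently seems limiting.

Prepare four mixes with equal total DNA: unchanged, NP raised, polymerase raised and both raised. Test each with green only, red only and both segments. Gate on blue, since gating on green would hide cells whose expression has dropped. Keep detector settings fixed and record background-subtracted mean intensities.

Divide each intensity by its value in the unchanged mix. Then calculate R = (green together / red together) / (green alone / red alone) for each mix. If R climbs, check whether green alone fell, and disregard R when green approaches autofluorescence. Choose a mix only if green itself increases in the two-segment samples.

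The expected pattern comes from one luciferase system, so confirm its direction and size in replicate runs with your fluorescent constructs.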